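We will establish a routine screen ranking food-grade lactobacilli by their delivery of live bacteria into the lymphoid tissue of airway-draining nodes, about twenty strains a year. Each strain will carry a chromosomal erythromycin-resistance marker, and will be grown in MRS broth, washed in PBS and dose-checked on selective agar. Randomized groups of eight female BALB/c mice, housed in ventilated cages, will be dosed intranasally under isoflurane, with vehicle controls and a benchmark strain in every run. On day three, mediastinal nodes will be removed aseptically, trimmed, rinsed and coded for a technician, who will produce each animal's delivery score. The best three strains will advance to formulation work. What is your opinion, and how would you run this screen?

Picture one bacterium after it reaches the lung. It may be cleared, killed by a phagocyte, carried off by a dendritic cell, or swept freely into lymph. If it reaches a node in lymph, it enters the subcapsular sinus, where it may stick or be captured by lining macrophages. It can therefore be inside the node without having entered the lymphoid tissue, and it may be alive or dead by day three.

Several worries are already covered. Dose checks address losses during washing, the marker distinguishes our strain from most resident bacteria and is unlikely to be lost from the chromosome, and the benchmark tracks variation in dosing between runs. Trimming and rinsing reduce carryover from neighbouring tissue, although they cannot empty the internal sinuses.

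What remains open is how the technician produces the score. PCR or ordinary staining would count dead bacteria, potentially rewarding a strain that is readily eaten and killed. Homogenizing and plating establishes viability, but destroys location. A strain that lingers in the sinuses could then outrank one that reaches the cortex. Because lactobacilli differ in adhesion, aggregation and uptake, we cannot assume that this error is equal across strains. Imaging supplies location but does not by itself establish life, so we need the two kinds of evidence together.

I would run the screen with two additions. First, define the score as colonies recovered from promptly homogenized whole nodes on erythromycin MRS agar, relative to dose and benchmark, and call it viable node burden. Second, before choosing the final three, section nodes from additional mice given the leading strains, using a strain-specific RNA probe and a sinus marker to look for plausibly live bacteria beyond the sinuses. I am confident that plating alone cannot establish location, though less sure how much that would reorder the ranking.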